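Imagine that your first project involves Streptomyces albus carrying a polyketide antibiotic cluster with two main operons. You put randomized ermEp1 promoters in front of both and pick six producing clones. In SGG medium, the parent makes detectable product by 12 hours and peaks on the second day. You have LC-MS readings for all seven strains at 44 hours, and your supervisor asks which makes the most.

You can't answer yet. We hear "constitutive" and imagine a promoter working from the moment of inoculation. Yet your clones may give nothing until around 24 hours, then keep producing for days. At 44 hours, you have stopped the race at the parent's finish line.

So set up triplicates and sample every 12 hours for at least 96, more often between 12 and 30. Weigh the dry biomass and quantify every congener. Write down the last negative and first positive times. Keep going until each strain plateaus, and rank them at their individual peaks. That matters most.

Next, ask when each promoter works and how hard. Follow reporters on the same schedule, subtract the promoterless signal, divide by dry biomass, and check against cluster RNA. Then ask about balance, with single replacements as controls. A strong promoter paired with a modest one can beat two strong ones.

The evidence for this delay is thin, and screening may itself favor late producers that postpone harming themselves. Let your own curves decide.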